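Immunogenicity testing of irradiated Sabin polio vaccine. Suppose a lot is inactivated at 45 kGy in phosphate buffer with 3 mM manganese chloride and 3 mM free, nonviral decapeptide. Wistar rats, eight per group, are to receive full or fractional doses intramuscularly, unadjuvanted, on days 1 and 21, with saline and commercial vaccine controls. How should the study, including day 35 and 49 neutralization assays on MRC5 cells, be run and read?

Let's work out what goes into each rat. A decapeptide at 3 mM is roughly 3.5 mg/mL, so even an undiluted 0.1 mL carries about 350 µg, against a microgram or less of viral antigen. Could it provoke antibodies that confuse us? A free ten-residue peptide is cleared within minutes to hours, cross-links B-cell receptors poorly and offers little T-cell help. Irradiation might attach a little to the capsid, but antibodies against a nonviral sequence would still have to block poliovirus infection to register. That is very unlikely.

The same volume holds about 16 µg of manganese, and less after dilution to dose. Manganese can stimulate innate immunity, so it could contribute to the formulation's potency, but any resulting neutralizing antibodies would be real. We would need a matched-excipient arm only to attribute an advantage to the antigen itself. Carryover into the assay is negligible: 0.3 µmol spread through a 200 g rat is roughly micromolar even before two weeks of clearance and serum dilution.

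So we can run the study as planned. We confirm inactivation of this lot by cell passage, measure its D-antigen content, and give full, half, quarter and eighth doses in equal volumes, alongside commercial vaccine at matched doses. We bleed before immunization and on days 35 and 49. We heat sera at 56°C for 30 minutes, incubate twofold dilutions with about 100 CCID50 of the matching serotype under appropriate containment, add MRC5 cells, and read cytopathic effect after five to seven days. Each run needs reference serum, virus back-titration, and cell and serum-toxicity controls, with dilutions extended until boosted sera reach an endpoint.

We report log2 titres and the proportion reaching 1:8, expecting saline animals to stay negative. Day 35 shows the boosted response and day 49 its short-term persistence. Fractional doses give the best comparison if full doses plateau, and the titres can be read as genuine poliovirus-neutralizing responses.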